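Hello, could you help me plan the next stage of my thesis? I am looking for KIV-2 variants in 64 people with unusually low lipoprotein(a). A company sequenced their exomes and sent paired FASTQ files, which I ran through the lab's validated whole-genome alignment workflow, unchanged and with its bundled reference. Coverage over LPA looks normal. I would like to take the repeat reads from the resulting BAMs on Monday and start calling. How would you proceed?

Go ahead and extract from the BAMs you made. Remapping is needed when another pipeline made the first alignment, because it may divide reads differently between KIV-2 and neighboring kringles, and realignment to one unit cannot repair that. You started from raw reads and used the validated workflow, so the company had no part in placing them. On Monday, extract with your usual strict, subtype-matched boundaries, keep multimapping reads, realign to one unit, and call variants down to about 1%.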